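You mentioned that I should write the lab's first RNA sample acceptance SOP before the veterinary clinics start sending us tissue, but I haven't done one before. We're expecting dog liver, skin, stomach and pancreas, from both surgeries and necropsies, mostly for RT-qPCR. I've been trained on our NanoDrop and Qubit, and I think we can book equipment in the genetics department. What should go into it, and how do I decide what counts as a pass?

Aim for two pages covering collection, receipt, testing and who decides. Collection matters most, so give clinics prefilled RNAlater tubes and ask for pieces under 5 mm thick in ten volumes, immersed immediately and refrigerated. Their form should record animal, tissue, surgery or necropsy, and times of excision or death and preservation. Reject unlabeled or formalin-exposed samples.

Test amount by Qubit, purity by NanoDrop, and integrity on a TapeStation or Bioanalyzer, so ask genetics whether they have one. An agarose gel showing sharp 28S and 18S bands is the fallback. Degraded RNA can pass both of your instruments, and even Qubit's IQ assay may overrate it in RNase-rich tissue such as pancreas. Before accepting IQ alone for a tissue, check that it tracks the RNA integrity number (RIN) and reference-gene Ct, including in badly degraded samples.

As a provisional pass, use at least 25 ng/µl, 260/280 of 1.8 to 2.2 and RIN of 7 or more, with a cleanup if 260/230 is below about 1.8. Accept RIN 5 to 7 conditionally, with amplicons under 120 bp and comparison groups of similar quality. Below 5, reject unless irreplaceable. Expect low yields from skin and poor integrity from pancreas and necropsy stomach, and have pancreas collected first.

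Ultimately, a pass means that quality doesn't change your result. Leave pieces of spare tissue at room temperature for 0, 1, 4 and 24 hours before preserving them, and find the RIN at which normalized results shift by more than half a cycle. Then review each tissue's limits after its first 20 samples.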